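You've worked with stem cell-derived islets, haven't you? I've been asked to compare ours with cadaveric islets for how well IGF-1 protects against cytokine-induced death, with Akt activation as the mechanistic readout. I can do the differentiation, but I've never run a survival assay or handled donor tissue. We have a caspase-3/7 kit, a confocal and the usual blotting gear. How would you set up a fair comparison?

I haven't worked at a bench, but I'd run both preparations side by side as intact clusters and compare how much IGF-1 rescues each relative to its own cytokine-only control. Aim for at least three differentiations and four or five donors, treating each as one replicate.

- Arrange donor approvals early and handle the tissue at BSL-2. Request nondiabetic islets above 80% purity and 90% viability, rest them for 24 to 48 hours in low-attachment dishes, and handpick clusters of 100 to 200 µm.
- Move both preparations overnight into the same medium, such as CMRL with 5.5 mM glucose and 0.5% BSA. Omit serum and insulin-containing supplements such as B27 or ITS, which can mask the IGF-1 effect.
- Pilot human IL-1β at 1 ng/mL, TNF-α at 10 ng/mL and IFN-γ at 50 ng/mL, plus fivefold lower and higher doses, for 24 to 72 hours. Sensitivities may differ, so pick a dose that causes clear but submaximal death in both.
- Compare vehicle, IGF-1, cytokines and cytokines plus IGF-1, adding 100 ng/mL IGF-1 an hour beforehand and refreshing daily. Repeat with 1 to 2 µM MK-2206 to test whether protection requires Akt, and include staurosporine as a death control.
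- Measure caspase-3/7 in triplicate wells of about 20 clusters, normalized to DNA from matched wells.
- Blot phospho-Ser473 and total Akt from about 150 clusters per condition after 15 minutes of IGF-1. Lyse cold with phosphatase inhibitors, and run both sources on one gel.
- Check each donor's Akt response first. Shipped islets can resist IGF-1, partly through mTOR/S6K1 feedback on IRS proteins, which could make your cells look better because of handling alone. This varies between labs. If the response is flat, try damping mTOR with 10 to 50 µM MSDC-0160 for 90 minutes in serum-containing medium, with and without IGF-1. Keep this as a separate control in both sources, since the drug could itself affect survival.

Another major confounder is cell composition, since the kit and blots average over every cell type. Confirm the result by confocal, scoring TUNEL blind in at least 1,000 C-peptide-positive cells per condition, with NKX6.1 to help identify true beta cells. If composition differs greatly or antibodies penetrate poorly, dispersed cells are easier to count, although baseline death rises.

Do the pilot on your own cells first, so the workflow is ready when donor islets arrive at short notice.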